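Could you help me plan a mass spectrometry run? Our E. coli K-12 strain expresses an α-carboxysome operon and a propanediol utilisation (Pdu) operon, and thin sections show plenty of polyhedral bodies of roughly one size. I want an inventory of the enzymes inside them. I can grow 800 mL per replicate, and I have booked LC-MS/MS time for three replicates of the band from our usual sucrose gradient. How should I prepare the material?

Book two samples per replicate, and divide each culture into 400 mL halves before lysis. Each compartment's standard purification can recover its own particles and miss the other type, despite similar diameters. Your gradient band could therefore give an inventory lacking the Pdu enzymes. The cause is unknown, so keep the two recipes separate and unchanged.

Use the first half for carboxysomes.
1. Wash in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃).
2. Resuspend in TEMB with 10% CelLytic B and protease inhibitors. Sonicate twelve times for 30 seconds, with 30-second rests.
3. Clarify at 12,000 × g for 10 minutes. Pellet at 47,000 × g, trying 30 minutes.
4. Resuspend in TEMB and run a 10–50% sucrose gradient at 105,000 × g for 30 minutes. Find the particles by immunoblot, near 40%.

Use the second half for Pdu compartments.
1. Wash twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol.
2. Mix this buffer 2:3 with B-PER II. Suspend the cells in 25 mL containing 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Shake gently for 50 minutes at room temperature.
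3. Clarify at 12,000 × g for 10 minutes. Pellet at 20,000 × g for 20 minutes.
4. Wash with the buffer-detergent mixture. Resuspend in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol. Clear with three one-minute spins at 12,000 × g.

Before digestion, assay Rubisco and diol dehydratase in both samples, blot for both shell families, and check integrity by electron microscopy. Shell proteins can mix, so Pdu shell peptides do not prove that you recovered Pdu compartments. Trace missing enzymes through the lysate and discarded fractions, and assess shared cargo by two-colour imaging of intact cells.

This selectivity is established only in Salmonella, so test yours by taking single-operon strains through both recipes.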